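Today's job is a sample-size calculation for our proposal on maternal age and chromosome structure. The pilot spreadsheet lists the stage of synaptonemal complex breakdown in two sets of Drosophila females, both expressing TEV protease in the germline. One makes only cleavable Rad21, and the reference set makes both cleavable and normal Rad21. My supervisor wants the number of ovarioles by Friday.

A quick calculation could ask for about four times too many ovarioles, because this reference may hide half the effect. Cutting subunits already built into a structure can destabilize it even when one gene copy normally suffices. I will treat the reference females as a partial-loss group, score cleavable-only females lacking TEV, and calculate the effect size against those, since none of their Rad21 is destroyed. Findings differ between labs, so I will also check our mixed genotype with and without the protease.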